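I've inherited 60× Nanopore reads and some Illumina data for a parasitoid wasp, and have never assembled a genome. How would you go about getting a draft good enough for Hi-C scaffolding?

I'd assemble the Nanopore reads with Flye, polish, then remove duplicate haplotypes and contaminants. Your 60× is plenty.

First check read lengths with NanoPlot, trim the Illumina reads with fastp, and estimate genome size and heterozygosity using 21-mer counts in GenomeScope. Find out what was sequenced, since a haploid male assembles more cleanly than pooled females. If raw signal files survive, consider basecalling again with a super accuracy model.

Run Flye with --nano-hq for Guppy 5+ super accuracy or Dorado reads, or --nano-raw for older calls. Allow roughly 32 cores, 128 to 256 GB RAM and a day or two. Polish once with Medaka, matching the basecaller model, then once or twice with NextPolish using the Illumina reads, provided they come from the same strain.

Run purge_dups if the assembly is oversized or duplicated BUSCOs exceed about 5%. Screen with BlobToolKit for host DNA and symbionts, but inspect before deleting, because some parasitoids carry integrated viral or Wolbachia sequences.

You're ready for Hi-C with roughly the expected size, a contig N50 around 1 Mb or better, about 95% complete Hymenoptera BUSCOs and a Merqury QV above 30. If contiguity disappoints, try NextDenovo, or hifiasm in ONT mode for recent R10.4.1 reads. For older, noisy reads, you could also run wtdbg2 twice, with ordinary and with homopolymer-compressed k-mers. The runs can break in different places, so if each has BUSCO genes or joins the other lacks, try combining them with quickmerge before polishing. Finish purging before scaffolding with YaHS, as leftover haplotypes confuse the joins.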